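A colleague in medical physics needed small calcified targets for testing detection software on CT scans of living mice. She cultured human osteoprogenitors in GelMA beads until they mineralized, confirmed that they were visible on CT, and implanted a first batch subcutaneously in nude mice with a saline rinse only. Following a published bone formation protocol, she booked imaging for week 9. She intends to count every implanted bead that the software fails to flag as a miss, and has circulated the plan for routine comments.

The imaging date needs to change. The plan assumes that a bead which was calcified at surgery will be at least as calcified nine weeks later. Under the skin, with no osteoinductive factor, this kind of mineral can remain visible for about three weeks and then be resorbed after about five. The software could be penalized for missing calcifications that no longer exist. I recommend the following revisions.

First, check whether the borrowed protocol used BMP-2. If it did, its treated implants are the wrong guide. Only a control arm without BMP-2 matches these beads.

Second, move imaging to weeks 1, 2 and 3, and finish terminal measurements by week 3. Do not count on the targets growing during that time.

Third, follow a few animals weekly through week 5 as a pilot. The resorption timing has little evidence behind it and may shift with donor, gel and mineral load. Use a hydroxyapatite phantom and a fixed threshold. Multiply mineralized volume by mean mineral density to obtain content, then divide by the same bead's baseline content. Schedule later batches before this ratio falls substantially.

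Fourth, confirm mineral in the explants by histology. A bead should count as a missed calcification only if it still contained mineral.

Fifth, if future beads need better early contrast, add a supersaturated calcium and phosphate treatment for the first three days of osteogenic induction. Continue scanning before surgery, but do not read brightness as a promise of durability.

Finally, if week 9 is the only available slot, prepare new implants with BMP-2 added at implantation. Needing the target to last is sufficient reason. The targets will then be bone, possibly made partly by mouse cells, so she should decide whether that suits the software's intended use.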